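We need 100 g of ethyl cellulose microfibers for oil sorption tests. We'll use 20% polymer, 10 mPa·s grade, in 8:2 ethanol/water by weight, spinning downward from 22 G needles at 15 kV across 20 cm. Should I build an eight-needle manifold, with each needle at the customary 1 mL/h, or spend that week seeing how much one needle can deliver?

The case for the manifold rests on an untested limit: that the customary setting is close to the fastest workable one. Such limits tend to be drawn where performance first deteriorates. But when a setting shifts the balance between competing processes, such as delivery and drying, a bad stretch can have a good one beyond it, which nobody who turns back will see.

Your needle will clog and sputter near 10 mL/h, apparently confirming the limit. Much faster feeds recover, probably because liquid leaves the tip before it can dry there. Eight slow needles would give at best about 1.6 g/h, committing you to some sixty hours of spinning.

Work on the single needle. This solution can jet steadily at 100–150 mL/h, and instead of landing wet it forms porous, bead-free fibers about 6 μm wide, more uniform than those made at 1 mL/h. The cone retreats into the needle, which is normal at these rates.

Set up in a fume hood with a grounded collector, near 25 °C and 40% humidity, and check that the pump can handle the back pressure. Run 1, 10, 30, 60, 100 and 150 mL/h, however poor the middle settings look. Vacuum-dry and weigh a ten-minute collection from each, and inspect it by electron microscopy. Take the fastest rate that repeatedly gives a steady jet and separate, bead-free fibers. At 150 mL/h, allow four to five hours for your batch.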